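An embryologist would assume that fading RNA stain in a healing tadpole tail means falling expression. But amputation opens the notochord, a poorly permeable rod, and healing closes it to reagents again. The fading can reflect access alone.

I also read that sputum RNA retains bacterial DNA despite a removal column, probably because sturdy bacteria haven't burst by then. Beating them with beads first lets the column work. Both procedures seem to depend on opening things before treating them.

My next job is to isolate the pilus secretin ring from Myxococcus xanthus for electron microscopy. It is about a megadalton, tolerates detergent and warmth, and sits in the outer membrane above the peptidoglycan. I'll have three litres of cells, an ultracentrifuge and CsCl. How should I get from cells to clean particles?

Something I need to remove lies under a barrier, and covered material tends to outlast treatment. My closed notochord is the intact cell, and my reagent would be lysozyme. In Bacteroidetes, incompletely digested wall apparently bundles OmpA-like proteins into particles that copurify with large complexes. I suspect my rings could be swamped likewise.

I'll therefore open the cells with 1% dodecyl maltoside, clarify, and pellet at 140,000 × g. I'll resuspend in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, incubate for 15 minutes at 37 °C, and pellet again before CsCl. Since this organism may differ, I'll digest a portion as intact cells instead and compare the gels.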